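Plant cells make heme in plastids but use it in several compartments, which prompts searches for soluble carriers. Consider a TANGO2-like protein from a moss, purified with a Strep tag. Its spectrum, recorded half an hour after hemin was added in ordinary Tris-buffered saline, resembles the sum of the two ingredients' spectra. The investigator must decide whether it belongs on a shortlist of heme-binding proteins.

Rejecting the candidate now would be premature. Hemin contains ferric iron, and its Soret band with a TANGO2 relative may remain undetectable for four hours or longer. Dithiothreitol (DTT) can both shorten this delay and strengthen the band. Support for this behavior is mainly bacterial, so it must be checked directly in the moss protein.

Two mixtures are prepared, each containing 10 µM protein and 10 µM fresh hemin, and one receives 5 mM fresh DTT. Each is accompanied by protein-only and hemin-only controls, because heme can deteriorate in aerated DTT. All are shielded from light at 20 °C and scanned from 300 to 600 nm initially, after 30 minutes, and hourly for six hours. All spectra are buffer-corrected, and both controls are subtracted.

A band rising near 412 nm keeps the candidate on the shortlist, pending independent confirmation, and its plateau sets the incubation for any titration. The original scan supports only the statement that no peak appeared within half an hour without reductant.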